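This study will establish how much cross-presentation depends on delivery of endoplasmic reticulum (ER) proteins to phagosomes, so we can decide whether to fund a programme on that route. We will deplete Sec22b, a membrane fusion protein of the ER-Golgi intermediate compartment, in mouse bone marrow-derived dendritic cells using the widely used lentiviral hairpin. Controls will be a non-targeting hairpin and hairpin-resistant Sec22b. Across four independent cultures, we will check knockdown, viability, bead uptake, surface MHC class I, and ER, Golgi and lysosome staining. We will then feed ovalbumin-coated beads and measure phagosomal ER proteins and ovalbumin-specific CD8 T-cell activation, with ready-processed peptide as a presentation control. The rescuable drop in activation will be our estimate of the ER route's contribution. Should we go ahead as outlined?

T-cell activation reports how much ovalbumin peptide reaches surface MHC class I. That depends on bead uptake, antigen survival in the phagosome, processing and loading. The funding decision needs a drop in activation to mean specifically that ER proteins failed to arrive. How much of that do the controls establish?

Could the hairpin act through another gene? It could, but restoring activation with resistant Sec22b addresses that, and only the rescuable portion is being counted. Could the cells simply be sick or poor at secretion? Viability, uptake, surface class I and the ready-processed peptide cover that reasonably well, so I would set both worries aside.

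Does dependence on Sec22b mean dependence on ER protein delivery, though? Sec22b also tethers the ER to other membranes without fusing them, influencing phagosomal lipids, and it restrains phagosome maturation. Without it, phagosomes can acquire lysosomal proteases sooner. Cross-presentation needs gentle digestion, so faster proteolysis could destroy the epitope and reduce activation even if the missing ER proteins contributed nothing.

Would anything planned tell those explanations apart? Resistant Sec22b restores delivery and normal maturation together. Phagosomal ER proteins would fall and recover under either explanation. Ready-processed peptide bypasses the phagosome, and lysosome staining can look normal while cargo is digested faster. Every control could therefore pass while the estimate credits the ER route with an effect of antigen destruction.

Faster digestion might itself be a symptom, though. Phagosomes mature by exchanging material with endosomes, and the planned stains cover only ER, Golgi and lysosomes. Could a whole compartment be disturbed unseen?

Logic exposes that gap but cannot fill it. It has been found experimentally that Sec22b knockdown can strip out the storage endosomes marked by syntaxin 6 and the aminopeptidase IRAP. These normally slow maturation and help trim peptides for cross-presentation, so merely restraining digestion would not replace them. The observation rests on one hairpin, and nobody should assume it explains the functional defect.

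Hold the funding estimate until you have imaged both markers alongside Sec22b in individual cells from all three groups, using identical settings. If they fall with Sec22b, report the drop only as Sec22b dependence, even when rescue restores everything. Also follow ovalbumin loss from beads, since normal endosomes would not exclude faster digestion. I am sure the present design cannot separate these routes, but cannot say how much each contributes.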